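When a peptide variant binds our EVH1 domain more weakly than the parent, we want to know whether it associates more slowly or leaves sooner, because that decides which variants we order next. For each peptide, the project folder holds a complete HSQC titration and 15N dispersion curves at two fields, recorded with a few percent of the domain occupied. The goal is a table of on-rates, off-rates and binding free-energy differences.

That table depends on each bound population being right. Exchange within a complex raises its R2, which the usual equal-R2 fit misreads as lower occupancy. Kd can rise tenfold, distorting kon, while the shifts remain correct. How often this happens is unknown, so check every variant.

1. Examine spectra near saturation, since persistently weak site peaks flag the problem. Allow for remaining free-bound broadening.
2. Anchor each population to its titration Kd, so that relaxation cannot bias it. Use pB = [S − √(S² − 4PL)]/(2P), with total concentrations P and L and S = P + L + Kd.
3. Fit the Bloch-McConnell equations with shared kex, per-residue |Δω|, and separate free and bound R2 per residue and field. The bound R2 absorbs the hidden exchange.
4. Tabulate koff = (1 − pB)kex, kon = koff/Kd and ΔΔG = RT ln(Kd,variant/Kd,parent). Refit across Kd and concentration uncertainties, because these carry into the rates.
5. List the equal-R2 results alongside, and base orders on conclusions that survive both treatments, since the bias need not cancel between peptides.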